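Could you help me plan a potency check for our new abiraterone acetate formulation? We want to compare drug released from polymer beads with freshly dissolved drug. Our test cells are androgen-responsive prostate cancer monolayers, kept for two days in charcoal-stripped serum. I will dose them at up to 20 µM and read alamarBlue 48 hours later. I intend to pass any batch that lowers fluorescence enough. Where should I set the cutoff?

That rule could reject good batches. In androgen-deprived monolayers, abiraterone acetate, like enzalutamide, can push fluorescence above vehicle as the dose climbs, while DNA and ATP hold steady or dip. Each cell appears to reduce more dye, which cell-free blanks cannot reveal.

Before setting any cutoff, measure DNA, ATP and fluorescence in matched wells at each dose. Subtract blanks, scale to vehicle, and divide relative fluorescence by relative DNA. Ratios repeatedly above one mean the dye overstates cell number. Judge inhibition by DNA, and pilot the bead formulation separately, since it may behave differently.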